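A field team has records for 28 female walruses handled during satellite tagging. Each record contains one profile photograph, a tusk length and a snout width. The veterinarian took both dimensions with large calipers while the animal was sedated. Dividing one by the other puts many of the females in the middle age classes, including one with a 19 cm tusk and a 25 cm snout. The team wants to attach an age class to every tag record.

Start with how each number arises. Tusks lengthen with age relative to the snout, so exposed tusk length L divided by snout width W gives an index of age, R = L/W.

When lengths are read from a photograph, projection intervenes. A tusk tilted by an angle θ out of the image plane appears to have length L cos θ. If the snout width is seen in full, the measured ratio is R cos θ, which cannot exceed R. Slight tilt is hard to see in a lone still, so ages obtained that way skew young, and one would search many frames for the most perpendicular view.

Here, however, both dimensions came from calipers placed on the animal. The photograph never enters the calculation, so there is no cosine term, and the ordinary calculation stands.

1. Take L and W from each record in the same units.

2. Divide L by W. For the female described, 19/25 = 0.76.

3. Find the highest threshold that the ratio reaches. For snout width in females, the lower limits are 0.10 for age 2, 0.27 for age 3, 0.45 for ages 4–5, 0.65 for ages 6–9, 0.94 for ages 10–15 and 1.27 for animals over 15. Any calves or yearlings are classified by body size.

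4. Enter the ratio and its class in the tag record. Since 0.76 lies between 0.65 and 0.94, this female is assigned to 6–9 years.

5. Label each class as an estimate. Animals of the same age differ naturally, and the ratios of 4–5-year-olds and 6–9-year-olds overlap considerably however accurately they are measured.

The team can use these assignments as calculated. It has no need to obtain more images or to attach a warning about foreshortening.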